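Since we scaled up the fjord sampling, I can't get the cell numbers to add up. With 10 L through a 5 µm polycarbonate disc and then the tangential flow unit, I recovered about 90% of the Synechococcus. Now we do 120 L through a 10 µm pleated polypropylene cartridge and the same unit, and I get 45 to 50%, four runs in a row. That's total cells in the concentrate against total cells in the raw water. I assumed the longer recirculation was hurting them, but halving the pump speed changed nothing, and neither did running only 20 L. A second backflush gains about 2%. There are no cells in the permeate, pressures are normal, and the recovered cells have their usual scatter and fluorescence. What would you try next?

I would test the pleated cartridge next, because it is probably keeping the missing half. Pleated polypropylene is usually a fibrous mat with a nominal rating, so it can trap 1 µm cells despite the 10 µm label, whereas a polycarbonate disc is a thin sieve with defined holes. Your checks all point upstream: pump speed and volume make no difference, backflushing yields little, and the cells neither leak through nor look damaged.

Count triplicates of raw water and cartridge filtrate, taken early, midway and late in a run, before they reach the tangential flow unit. If the filtrate holds about 50 to 55% of the raw concentration, you have found the loss, and the unit is still recovering its usual 90%. Also sample just before the housing to rule out any new hose or feed pump. For a direct comparison, put 10 L of the same water through the old disc.

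If that confirms it, try a 35 µm pleated polypropylene cartridge in the same housing. That can pass Synechococcus about as well as your disc, whereas 20 µm can still trap a large share. Products vary, so test before buying in bulk, and go coarser if recovery falls clearly short of the disc's. It will admit more large plankton, which you can remove afterwards by flow sorting if you need purity.

For a sharper cutoff, switch to woven nylon mesh, with 10 µm as the final screen and 50 to 100 µm ahead of it. Use a large sieve or monofilament bag, feed it by gravity or at low pressure, and rinse it whenever flow slows. Avoid felt bags and spun cartridges, which can cause the same problem. If you need the original 5 µm cutoff, follow the mesh with 142 mm polycarbonate discs in parallel, changing them as they load. Whichever you choose, check passage on 20 L and again over a full run, since accumulated material can change retention.

If the filtrate count matches the raw water, look for cells left in the larger setup. Drain and rinse the reservoir and lines, count the rinse separately, and weigh the concentrate to verify its volume. Then recount it at tenfold and hundredfold dilutions in permeate, since coincident events can undercount dense samples.

Treat the four existing concentrates cautiously for community comparisons. The cartridge may have preferentially removed larger or aggregated cells, so doubling the numbers would not correct their composition.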